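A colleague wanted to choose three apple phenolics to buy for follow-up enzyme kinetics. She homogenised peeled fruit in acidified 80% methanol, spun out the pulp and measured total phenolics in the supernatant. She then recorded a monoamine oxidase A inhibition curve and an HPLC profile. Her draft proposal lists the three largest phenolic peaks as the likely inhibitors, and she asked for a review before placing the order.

The shortlist is premature, because it assumes that all the inhibition comes from phenolics. Apple thaumatin-like protein survives this extraction and spin in substantial amounts, and the isolated protein fraction inhibits monoamine oxidase A. A routine phenolic HPLC profile would not reveal it.

She should first run extract equivalent to 20–35 mg of flesh on reducing 15% SDS-PAGE and look for a Coomassie band near 33 kDa. If it appears, she should separate the extract by non-denaturing gel filtration on Superdex 75. Protein elutes around 0.6 column volumes, while phenolics stick to the resin, so collection must continue well beyond one volume.

Next, she should confirm that the phenolic pools lack the band and remeasure their phenolic content. She can then assay those pools, the protein fraction and the crude extract against matched buffer blanks. Her purchases should come from HPLC profiles of the protein-free pools that still inhibit.

The evidence covers only one cultivar in vitro, and bound phenolics may contribute to the protein fraction's effect, so her own fractions should guide the order.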